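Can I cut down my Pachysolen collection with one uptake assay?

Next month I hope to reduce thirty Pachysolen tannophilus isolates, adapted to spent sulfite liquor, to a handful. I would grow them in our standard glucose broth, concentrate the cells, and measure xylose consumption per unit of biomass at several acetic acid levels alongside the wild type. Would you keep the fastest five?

Best answer: That top five could leave out your best production strain. In adapted Scheffersomyces stipitis, tested densely in defined xylose medium with 5–15 g/L acetic acid, glucose-grown inocula reveal one group of improved strains and xylose-grown inocula reveal another. Each alone can miss something like half. A strain at the foot of the glucose-grown ranking can even give the best volumetric ethanol productivity in glucose-rich switchgrass hydrolyzate.

Whether Pachysolen does the same is an open question, but I would begin with the design that works for stipitis. Grow every isolate and the wild type for 96 h at 25°C and pH 6, in defined medium with 150 g/L glucose and separately with 150 g/L xylose. Pitch to an A620 of 50 in 75 g/L xylose at pH 6.0, with 5, 10 or 15 g/L acetic acid. Average specific uptake across acid levels and compare with the wild type from the same sugar.

Plot one ranking against the other to see whether your yeast is affected. Keep the front-runners from both, and pick among them in your sulfite liquor.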